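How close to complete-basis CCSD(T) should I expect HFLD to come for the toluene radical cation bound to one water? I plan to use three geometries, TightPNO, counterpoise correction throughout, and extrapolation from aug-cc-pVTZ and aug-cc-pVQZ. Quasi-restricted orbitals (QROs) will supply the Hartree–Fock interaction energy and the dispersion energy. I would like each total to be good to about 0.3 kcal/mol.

Best answer: Most people would ask about basis set superposition error, but your counterpoise correction and extrapolation already address that.

I would look instead at how one choice is serving two separately calculated terms. When one part of a sum requires a constraint, it is easy to impose it on the other part as well. That part then loses flexibility without needing to, and any resulting error goes straight into the total.

Here the constraint is a restricted determinant. Dispersion needs one and hardly cares which, whereas the Hartree–Fock term needs none and is sensitive to the choice. For aromatic radical cations with water, expect errors approaching 1 kcal/mol with QRO energies, about 0.5 with restricted open-shell (ROHF) energies and about 0.2 with unrestricted Hartree–Fock (UHF). Omitted spin polarization may be responsible, though that is unproven, and I can't tell you whether you would overbind or underbind. Either way, you would probably miss your target.

So take the reference interaction energy from UHF. Run it on the complex and both fragments, form the counterpoise-corrected difference from the UHF energies themselves, and add the dispersion computed with QROs. UHF does badly for these complexes in MP2, but that failure doesn't carry over to HFLD. Inspect ⟨S²⟩ for each complex and the cation, and compute the QRO and ROHF totals as alternatives only if contamination is strong. An excess of around 0.2 over the ideal 0.75 is a warning, though no sharp boundary.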